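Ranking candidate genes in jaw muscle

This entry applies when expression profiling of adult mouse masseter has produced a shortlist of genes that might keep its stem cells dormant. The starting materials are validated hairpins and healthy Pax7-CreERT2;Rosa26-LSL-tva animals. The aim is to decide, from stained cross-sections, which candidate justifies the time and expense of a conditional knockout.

1. Leave the masseter uninjured. Damaging it to help RCAS, which prefers dividing cells, would itself end dormancy.
2. Give tamoxifen to induce TVA. Beginning three days later, inject concentrated RCASBP(A)-mCherry-shRNA by tail vein daily for three days. Repeated dosing can reach enough satellite cells to score in intact muscle.
3. Pilot this before screening, because other labs report mixed success and muscles may differ. Use the labeled share of Pax7+ cells to set dose and section number. Include mice without TVA for background, and give EdU during dosing to detect preferential infection of cycling cells.
4. Inspect some animals at 72 hours. Unlabeled fibers support reading later fiber labeling as fusion.
5. Collect and immediately fix the remaining muscles three weeks after the final injection. Stain for laminin with Pax7 or MyoD.
6. Check scrambled controls first. Labeled single cells should exceed 95% Pax7+ and stay below 5% MyoD+. High MyoD suggests accidental damage or activation.
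7. Rank candidates by each mouse's MyoD+ fraction and its ratio of mCherry+ fibers to mCherry+ single cells, which captures fusion. Both describe only the infected subpopulation.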